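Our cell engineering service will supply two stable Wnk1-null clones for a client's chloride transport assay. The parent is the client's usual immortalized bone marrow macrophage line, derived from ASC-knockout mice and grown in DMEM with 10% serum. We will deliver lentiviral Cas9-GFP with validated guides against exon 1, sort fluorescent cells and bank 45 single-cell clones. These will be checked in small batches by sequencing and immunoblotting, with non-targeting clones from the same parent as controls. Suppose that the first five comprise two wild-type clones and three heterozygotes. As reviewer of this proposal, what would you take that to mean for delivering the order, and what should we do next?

When a screen returns no knockouts, it is tempting to conclude that cells cannot live without the gene. A small sample and modest editing can produce the same picture, so begin with the numbers. Even if a quarter of the banked clones were null, five picks would miss them all about one time in four.

Next, ask whether there is a particular reason for nulls to disappear from this line. WNK1 regulates chloride and cell volume, and disturbing ion balance in macrophages can activate the NLRP3 inflammasome, which kills the cell. That could remove knockouts before they formed colonies. However, this route needs the adaptor ASC, which the parent lacks. Losing WNK1 could still slow growth for other reasons, but five clones cannot establish that, and ordinary DMEM with serum imposes no unusual osmotic challenge.

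Failed editing is another explanation, but the three heterozygotes show that Cas9 arrived and the guides cut. Three edited alleles out of ten would predict about 9% of clones edited on both copies, or three to four among the remaining forty. This is a rough estimate. Some edits will preserve the reading frame, lowering the yield, while cells that cut one copy tend to cut the other, raising it. An exon 1 edit can also leave protein made from a later start site, which is one reason the planned immunoblot is useful. Since the clones are already banked, checking them costs much less than rebuilding the experiment.

I would read the first five as an ordinary early result that does not show the knockout is lethal. Continue sequencing and immunoblotting the remaining forty in batches until two nulls are confirmed. Delivery seems more likely than not, although so few clones cannot make it certain.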